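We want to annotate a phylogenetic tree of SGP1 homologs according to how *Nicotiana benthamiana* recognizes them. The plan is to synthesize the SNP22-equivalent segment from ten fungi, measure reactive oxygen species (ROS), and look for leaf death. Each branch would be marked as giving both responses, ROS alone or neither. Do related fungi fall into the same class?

Each mark on the tree reflects a sequence, a dose and a format. SGP1's own segment would be marked "ROS alone" as a free peptide, although it visibly kills when joined to His-tagged maltose-binding protein (His-MBP). The *Claviceps purpurea* segment kills either way. Since format affects homologs unequally, peptides alone could separate branches whose segments can all trigger death.

It follows that dose and format must be varied while sequence stays fixed. First test peptides at 1, 10 and 50 µM, sharing leaves with full-length protein and an inactive peptide in matching solvent. Then test every nonlethal segment as a 1 µM His-MBP fusion beside identically purified carrier. Keep the residues identical, because adding native flanks would confound length with format. Include the lethal segments too, so that all branches are comparable.

Not every homolog kills as a fusion. When both formats fail, check the insert and try a longer segment. If some segments kill only as fusions and the carrier is harmless, annotate death from fusions and ROS from peptides, naming each format on the tree.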